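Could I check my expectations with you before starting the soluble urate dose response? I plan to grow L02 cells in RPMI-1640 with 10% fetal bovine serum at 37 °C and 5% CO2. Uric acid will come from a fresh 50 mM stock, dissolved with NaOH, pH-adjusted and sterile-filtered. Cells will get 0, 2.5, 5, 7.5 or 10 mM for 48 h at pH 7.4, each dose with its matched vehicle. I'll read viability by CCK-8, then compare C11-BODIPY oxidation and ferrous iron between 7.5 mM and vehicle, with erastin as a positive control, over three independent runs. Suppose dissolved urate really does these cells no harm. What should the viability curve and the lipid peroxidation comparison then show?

If it all stayed dissolved, harmless urate would give a flat curve, so let me check whether it can. At pH 7.4 it is nearly all urate anion, and your medium has roughly 140 mM sodium. Monosodium urate saturates there at around 0.4 mM, which puts your doses about 6 to 25 times over the limit. Modest supersaturation can persist in serum, but I wouldn't expect 5 to 10 mM to last 48 hours, and even 2.5 mM is doubtful. The stock may also precipitate as you lower its pH, leaving an unknown amount on the filter.

Would crystals change the readouts? They settle onto cells and can damage membranes and provoke inflammatory and oxidative stress. The matched vehicles won't contain any, and erastin only shows that the assay responds, so neither control separates the two forms. Meanwhile, as crystals grow, dissolved urate falls towards the same limit at every dose, and your series mostly varies crystal load.

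I'd first incubate each dose in cell-free medium for 48 hours, look for needles under polarised light and measure urate in the filtrate. Then I'd rebuild the series from a more dilute stock, at roughly 0.1 to 0.8 mM, keeping only doses that stay crystal-free.

As planned, you can't count on a flat result. Viability may well fall at the higher doses, with more C11-BODIPY oxidation at 7.5 mM than in vehicle, even if dissolved urate is entirely harmless.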